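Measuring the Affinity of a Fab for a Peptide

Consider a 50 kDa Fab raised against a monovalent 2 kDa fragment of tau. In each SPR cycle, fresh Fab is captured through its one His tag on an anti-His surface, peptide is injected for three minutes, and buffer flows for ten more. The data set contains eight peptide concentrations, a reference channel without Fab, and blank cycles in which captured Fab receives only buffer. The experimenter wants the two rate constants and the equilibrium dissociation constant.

Begin by subtracting the reference and the blanks, then examine the curves before fitting anything. Look for association that peaks and sags, or dissociation that ends below baseline, worsening as concentration rises. If neither occurs, an ordinary global 1:1 fit is appropriate. If either occurs, first exclude peptide binding to the reference.

With a clean reference, the likely explanation is that antigen binding itself releases some Fab. Blanks lack antigen and cannot reproduce this loss. Because SPR responds to mass, shedding only 1% of this Fab cancels about 25% of the maximum peptide signal. A global fit that forces decay to zero is then expected to overstate kd, and the premature plateau biases ka. The phases should instead be fitted separately.

1. **End each association segment at its plateau, before any downturn.** Fit R = Req × (1 − exp(−kobs × t)), where Req is the plateau response and kobs is the observed rate constant.
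2. Plot kobs against molar concentration C, and obtain ka from kobs = ka × C + intercept.
3. **Give dissociation a free endpoint.** Fit R = A × exp(−kd × t) + offset, measuring time from the end of injection. The offset must be allowed below zero, because the surface now carries less Fab.
4. Compute KD = kd/ka.

When the rates are too fast to resolve, read each plateau before it declines, fit Req = Rmax × C/(KD + C), and quote only KD.

This treatment may leave some bias, as the mechanism is unproven and the correction has not been independently verified. In a trustworthy analysis, kobs is linear in C, the intercept agrees with kd, and kd shows no upward trend with concentration. Estimates should also withstand shifted windows and removal of the highest concentration. Drifting estimates or curved residuals mean that the experiment needs a firmer attachment, such as biotin capture.

Always state the exclusions, capture method and antibody format, and measure the format that the eventual assay will use.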